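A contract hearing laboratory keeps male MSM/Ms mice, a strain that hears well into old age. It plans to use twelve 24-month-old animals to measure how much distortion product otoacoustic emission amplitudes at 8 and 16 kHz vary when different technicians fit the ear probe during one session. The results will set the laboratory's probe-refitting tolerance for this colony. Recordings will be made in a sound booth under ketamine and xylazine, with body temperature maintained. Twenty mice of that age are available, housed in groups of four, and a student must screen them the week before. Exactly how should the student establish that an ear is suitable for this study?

I am comparing each ear with itself, minutes apart, with a different person holding the probe. Age, genotype and housing history are the same across those recordings, so ordinary differences between animals drop out. What I need is an ear with an open sound path and an emission large enough to move up or down when the fit changes.

The strain's reputation makes that likely, but does not vouch for any particular two-year-old ear. Wax, middle ear fluid or a bite from a cage mate could interfere, and otoscopy with a direct emission recording should catch whatever matters. A startle response would tell me too little about one ear at these frequencies. Brainstem thresholds would add information about neural function, which this study does not depend on.

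Could every technician agree for the wrong reason? That would happen if they were all recording noise or the system's own distortion, and the resulting tolerance would be meaningless. A clear margin above both, with distortion measured in a small closed cavity, settles it. I would not choose the largest emissions or the ears that repeat best on refitting, though, because that selects on the very variation being measured and would make the tolerance too tight for the colony.

A week allows recovery from screening anaesthesia, and substantial hearing loss in that interval is unlikely. Drift under anaesthesia belongs to the design of the main session and does not alter eligibility. With twenty mice and only one usable ear needed from each of twelve, the supply looks adequate.

I am confident the standard screen suffices. Under the study's anaesthesia and warming, the student should confirm a clear canal and an intact, normal eardrum by otoscopy, then record emissions in the booth using the study's stimulus settings. An ear passes if its emissions at both 8 and 16 kHz exceed the noise floor and closed-cavity distortion by at least 10 dB. Twelve mice should be drawn at random from those with a passing ear.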